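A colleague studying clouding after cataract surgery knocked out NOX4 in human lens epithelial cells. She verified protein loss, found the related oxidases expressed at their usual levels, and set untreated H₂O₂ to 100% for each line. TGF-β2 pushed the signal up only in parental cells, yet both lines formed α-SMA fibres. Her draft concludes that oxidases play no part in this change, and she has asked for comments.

The conclusion is premature, because setting both baselines to 100% would conceal a knockout that makes more peroxide at rest. NOX1 can maintain such output at unchanged expression, alongside increased p22phox, a subunit it shares with NOX4. She should first replot all four groups as H₂O₂ per mg protein per hour, then blot the partner subunits. If knockout output remains high, she should add NOX1 siRNA and see whether peroxide and fibre induction both drop. Evidence varies between laboratories, so only these checks can show whether it applies to her cells.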